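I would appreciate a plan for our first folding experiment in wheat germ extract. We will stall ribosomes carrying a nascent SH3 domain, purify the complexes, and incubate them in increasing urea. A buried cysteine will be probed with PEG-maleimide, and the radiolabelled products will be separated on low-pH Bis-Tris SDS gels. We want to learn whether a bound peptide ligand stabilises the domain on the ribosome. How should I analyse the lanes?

Find out whether your bands stay level before choosing how to box them. With SecM-stalled E. coli FLN5 complexes, intermediate urea makes the peptidyl-tRNA run faster despite SDS, and the shift disappears when the tRNA is digested. Wheat germ complexes might do the same, in which case fixed boxes would lose signal and the dip could resemble cleavage or unfolding.

Across the whole series, with and without ligand, quench the labelling and then treat part of each sample with RNase A. Run it next to the untreated part, which should migrate more slowly. If it does not, the digest failed or the tRNA was already missing.

When only the untreated bands dip, assign that to the tRNA and place boxes lane by lane. When both sets are level, use ordinary boxes. When digested bands are uneven, check for incomplete digestion, proteolysis or a distorted gel.

Verify ribosome integrity separately, since this comparison cannot, and E. coli fits normally stop near 3 M. Within your verified range, judge the ligand's effect from labelled signal divided by total signal.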